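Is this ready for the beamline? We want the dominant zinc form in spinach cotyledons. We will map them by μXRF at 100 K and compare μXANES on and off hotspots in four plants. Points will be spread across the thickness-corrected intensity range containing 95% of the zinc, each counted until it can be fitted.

Most people would ask about beam damage, but working at 100 K limits that.

You are confirming one set of readings with another from the same probe, and a single bias can move both. Two maturity markers on red cell precursors, for example, can fall together misleadingly in heme deficiency, possibly because iron overload affects each.

The equivalent here requires a large unsampled pool. Clean off-hotspot points can be moderately enriched, which probably explains how they can match hotspots while bulk tissue shows another ligand. Your points, however, cover the concentrations holding nearly all the zinc. The remainder could shift a species' overall share by five percentage points at most.

Run it as written, with common standards and calibration. If one form clearly dominates both groups, report it as dominant in the cotyledons.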